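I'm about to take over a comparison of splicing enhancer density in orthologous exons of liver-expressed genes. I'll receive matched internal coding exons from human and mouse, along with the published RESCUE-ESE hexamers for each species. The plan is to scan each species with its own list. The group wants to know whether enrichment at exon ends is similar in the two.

The two lists are human and mouse, and both are already known to agree with their own species' amino acid trends near exon boundaries. That settles which motifs I'll use.

Using a separate list per species becomes a worry when one of them favours amino acids that its own exon ends avoid. The zebrafish RESCUE-ESE set does this, and with it I would want a common set alongside before believing a species difference. Neither of my lists has that conflict, so the plan can stand.

What the job needs is consistent counting. I'll use the same flank width in both species and keep exon pairs long enough to leave a separate core. For each region, I'll divide matches by hexamer windows, of which there are five fewer than there are bases. Since the question is about enrichment, I'll compare flanks with cores within each species, then compare that enrichment across the orthologous pairs.

I'll scan with the two published lists and send the group the paired comparison.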